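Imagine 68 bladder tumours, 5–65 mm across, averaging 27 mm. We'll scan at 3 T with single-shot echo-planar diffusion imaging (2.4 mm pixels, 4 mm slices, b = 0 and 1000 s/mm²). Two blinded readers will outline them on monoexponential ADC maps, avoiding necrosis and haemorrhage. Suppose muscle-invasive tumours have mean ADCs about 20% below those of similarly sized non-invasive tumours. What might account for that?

Let's start with what ADC responds to. Closely packed cells and narrow extracellular spaces hinder water movement. Muscle-invasive tumours are usually high grade and solid, whereas non-invasive ones are more often lower grade, with papillary fronds and loose stroma. So we already have a plausible route from, say, 1.1 to 0.9 × 10⁻³ mm²/s.

But what else differs between our groups? Coarse pixels, blurring and distortion mix tumour with its surroundings, and matching diameter won't fully cancel that. A stalked tumour is nearly surrounded by urine, while a broad-based invasive one borders more wall. Urine has an ADC near 3 × 10⁻³ mm²/s and is bright at b = 0, so it could preferentially raise the non-invasive values.

How much would we need? Roughly, the non-invasive outlines would have to contain an extra tenth of pure urine voxels, or a considerably larger share of mixed ones. That is easy in a 5 mm lesion, which spans two pixels. But a 27 mm tumour spans about eleven pixels and seven slices, giving us a real interior. Our readers also draw on the ADC map itself, where urine is conspicuous and has been distorted along with the tumour. Both groups retain some contaminated edge, and only the excess counts. We might expect a few percentage points of bias, but hardly the whole gap. Wall is much closer to tumour in ADC and matters less.

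We should therefore read the 20% mainly as a real difference in tissue structure: denser, higher-grade, more solid growth in invasive tumours, against looser papillary tissue, including some fluid between fronds. That makes ADC a correlate of invasion, without directly showing muscle involvement. We would expect the gap to persist after trimming a pixel from each outline and omitting lesions under about 10 mm.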